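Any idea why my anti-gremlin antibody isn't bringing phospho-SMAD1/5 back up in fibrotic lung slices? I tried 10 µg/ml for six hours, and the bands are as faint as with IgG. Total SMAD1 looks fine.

My best bet is that there is too little active BMP for the antibody to release, though the slices may also be unable to respond. Treat matched slices for one hour with vehicle, BMP4 at about 25 ng/ml, BMP4 plus gremlin at 0.5 µg/ml, and that mixture with antibody at 10 to 50 µg/ml, preincubating antibody and gremlin for 30 minutes.

1. If BMP4 works and the antibody prevents inhibition, endogenous BMP may be scarce or held by other antagonists. Repeat with 1 to 5 ng/ml BMP4, and avoid changing the medium just before treatment.
2. The same pattern could mean poor penetration into dense tissue. If low-dose BMP4 doesn't reveal an effect, try 30 to 50 µg/ml antibody for 24 hours.
3. The antibody might also block new binding without freeing BMP already bound. Premix gremlin and BMP for two hours, add antibody or IgG for six, then test on slices. Check BMP2, BMP4 and BMP7 separately, since release may differ, and try another clone if it fails.
4. If BMP4 alone fails, blot a BMP-treated cell lysate alongside. A faint control points to detection, so use fresh phosphatase inhibitors, BSA blocking and fresh phospho-antibody. A strong control suggests suppressed tissue signaling, so check BMPR2 and try an ALK5 inhibitor.
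5. If gremlin inhibits but the antibody cannot rescue, switch to a validated neutralizing clone.

Snap-freeze slices straight from the medium, since phosphorylation can disappear while total SMAD1 looks fine. ID1 qPCR on a spare slice may catch a rescue too small to see by blot.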